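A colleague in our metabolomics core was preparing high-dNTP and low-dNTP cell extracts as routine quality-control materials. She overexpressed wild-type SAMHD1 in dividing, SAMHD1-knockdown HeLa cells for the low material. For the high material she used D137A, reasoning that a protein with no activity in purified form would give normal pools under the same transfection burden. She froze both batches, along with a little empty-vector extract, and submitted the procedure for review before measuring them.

Matching the transfection burden was sensible, but the high material may be partly depleted. D137A is an allosteric-site mutant whose catalytic residues remain in place. When cells make large amounts of such a protein, it can lower dNTPs even though the purified enzyme appears inactive. She should anticipate concentrations below empty vector and above wild type, which would narrow the range her materials cover.

The procedure should specify the active-site mutant D207N for the high batch, expressed as strongly as wild type. Cellular conditions might make up for poor activation, but they would not restore damaged catalytic machinery.

Before discarding anything, she should test this locally, because results conflict across laboratories and may not carry over to HeLa cells. She can run all four conditions in several small, independent transfections and calculate (vector − mutant) / (vector − wild type) for each nucleotide. D207N should give approximately zero. If D137A gives a value reliably between zero and one, the frozen batch could become a middle-level material, labeled with its own measured concentrations.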